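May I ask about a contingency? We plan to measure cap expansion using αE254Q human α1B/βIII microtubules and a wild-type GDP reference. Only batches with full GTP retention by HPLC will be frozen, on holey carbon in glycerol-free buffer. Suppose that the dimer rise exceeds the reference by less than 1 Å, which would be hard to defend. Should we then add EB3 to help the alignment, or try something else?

Most people would blame residual hydrolysis, but your HPLC requirement excludes it.

What remains is that the substitute residue occurs in every repeat of the structure whose spacing you want. Subunits in a lattice must accommodate each other, and when all are slightly wrong in the same way, the whole probably settles into a different shape. Having the right ligand bound doesn't prevent this.

For pure αE254Q, a small difference is the expected result: about 82.3 Å against 81.5 Å. You would be measuring the mutant correctly while probably understating the cap's expansion twofold. EB3 would seem to help, because it moves the rise to 82.9 Å. But it brings the best mimic to that same value and changes the twist, so it conceals the discrepancy.

Leave EB3 off the grids and dilute Q with αE254N, starting at 2 µM Q to 8 µM N with 1 mM GTP. In a separate fluorescence assay, sample 5–30% Q closely, with both pure mutants and matched wild type. Fit plus-end speed to a saturating exponential, and pick the fraction that gives wild-type speed, straight growth and even EB3 binding. Make sure that nucleation and persistence length also agree without further adjustment. Then calculate an unsymmetrized map from bare 13-protofilament segments. Expect about 83.2 Å, and present the 1.7 Å expansion as an estimate obtained from a mimic.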